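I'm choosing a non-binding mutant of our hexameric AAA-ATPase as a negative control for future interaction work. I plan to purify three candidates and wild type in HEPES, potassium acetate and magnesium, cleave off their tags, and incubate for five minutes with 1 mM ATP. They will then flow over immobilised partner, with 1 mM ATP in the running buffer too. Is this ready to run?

**Best answer:** Most people would ask about an ATP mismatch between sample and running buffer, but yours are equal.

What catches my eye is that every candidate gets only one set of conditions in which to prove itself. Related proteins can have different requirements, so a blank result may just mean that the conditions suited that one poorly. Some fungal glutathione transferases, for example, seem unable to cleave a test ester when screened with glutathione, although they manage without it and their relatives work faster with it.

In your plan, the untested choice is leaving nucleotide out until the protein is pure. A mutant could lose binding for that reason, become your trusted negative control, and then bind in cells or in someone else's preparation.

Purification nucleotide can change an AAA-ATPase mutant's apparent phenotype, producing a loss of function or hiding a fault, and your five-minute incubation can't be relied on to remove the effect. It is documented for just one enzyme, so find out whether yours shares it. Before lysis, split the cells for all four proteins. Keep one half nucleotide-free and the other in 1 mM ADP throughout. A twentyfold dilution leaves 50 µM ADP, so match that carryover in the other samples. Choose a mutant that fails to bind after both purifications, while the corresponding wild types bind.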